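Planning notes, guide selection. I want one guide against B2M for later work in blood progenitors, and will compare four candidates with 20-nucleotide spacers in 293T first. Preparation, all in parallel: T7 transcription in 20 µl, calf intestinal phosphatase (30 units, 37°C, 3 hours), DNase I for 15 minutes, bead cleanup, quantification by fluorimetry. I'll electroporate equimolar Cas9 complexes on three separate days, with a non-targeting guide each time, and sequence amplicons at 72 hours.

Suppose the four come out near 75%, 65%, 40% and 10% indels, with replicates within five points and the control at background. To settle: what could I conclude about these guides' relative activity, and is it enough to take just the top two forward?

The final percentage depends on how much functional guide is made, reaches the nucleus with Cas9, and leaves a readable scar. Transcription yields full-length RNA alongside abortive and extended products, and T7 polymerase favours a starting G, so the templates should provide one. Phosphatase removes the 5′ triphosphate that could trigger RIG-I, DNase removes template, and beads leave behind enzymes, nucleotides and most short fragments. Fluorimetry then counts all remaining RNA, including extended or misfolded molecules, so equimolar complexes need not be equally active. Separate electroporation days would not reveal this if they share one preparation. However, explaining 75% against 10% would require a severalfold deficit in functional RNA, which is unlikely with parallel preparation and yield normalization. A smaller difference could plausibly swap 75% and 65%.

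Inside the cell, residual triphosphate could cause loss of the cells that received the most complex. The long phosphatase treatment and the weak RNA sensing of 293T make this minor. B2M is dispensable in culture, so edited cells should persist, and by 72 hours most cutting and repair are complete.

At repair, perfectly rejoined breaks look unedited, while large deletions that remove a primer site vanish from the amplicon pool. These losses affect the absolute percentages, but would have to be large and strongly guide-specific to close the 25-point gap between second and third place. Nothing here suggests that.

The result would therefore support a ranking of indel formation under these conditions: two strong guides, one intermediate and one poor. The first is probably slightly better than the second, although percentages near saturation are not proportional to cutting rates. Taking the top two forward is enough. The final choice should be made in progenitors, using surface B2M loss, viability and off-target editing, since repair outcomes and RNA sensitivity differ there.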